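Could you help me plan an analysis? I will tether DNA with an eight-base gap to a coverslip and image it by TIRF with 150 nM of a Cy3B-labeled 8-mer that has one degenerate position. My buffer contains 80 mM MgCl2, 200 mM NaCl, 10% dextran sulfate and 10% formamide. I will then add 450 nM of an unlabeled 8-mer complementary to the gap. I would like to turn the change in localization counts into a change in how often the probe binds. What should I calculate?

A quick ratio of counts could overstate how much rarer binding becomes. Localizations reflect event frequency multiplied by dwell time, and in a system like yours matched competitor can markedly shorten measured dwells, even with no toehold designed in. That rests on limited evidence, and results differ between labs, so check it on your own coverslips.

Keep the probe at 150 nM and titrate matched and single-mismatch competitors separately, including zero and 450 nM. Expect the mismatched strand to suppress binding much less. At every point, count localizations, count events per site per second, and fit the dwells. If you need two exponentials, take τ = (a₁τ₁ + a₂τ₂)/(a₁ + a₂), weighting by event fractions. Try shorter exposures to catch brief visits, and finish without competitor to check for lost sites.

Any shortening could reflect displacement or the blocking of rapid rebinding, so do not assume that either dwell is the intrinsic lifetime.

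If dwells hold steady, your count ratio gives the frequency ratio. If they fall, report the directly counted frequency alongside the dwell measured at 450 nM.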